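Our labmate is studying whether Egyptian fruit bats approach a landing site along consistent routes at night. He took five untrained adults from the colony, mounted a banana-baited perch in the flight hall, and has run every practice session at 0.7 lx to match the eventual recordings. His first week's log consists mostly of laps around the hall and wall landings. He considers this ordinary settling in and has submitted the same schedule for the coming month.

I recommend teaching the perch location at roughly 28 lx and only afterward retraining at 0.7 lx. Matching the recordings seems sensible for a nocturnal echolocator, but this species relies heavily on its eyes. It probably maps a new space visually and draws on that memory when light is scarce. Another dim month could leave him with few usable animals.

With the hall lit and the perch in its final, marked position, he should allow free flight until the bats find the banana. Inaccessible banana elsewhere will control for odor. Next come releases from different places, with a three-minute pause after each landing. A bat advances after two successive days at 80% success, and must then earn that score again at 0.7 lx in an identical layout before its routes are recorded. Landings after several passes should count, with direct ones noted separately, because trained bats circle more in the dark.

This advice rests on few animals, so he should follow each bat's daily score to see whether the change helps.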